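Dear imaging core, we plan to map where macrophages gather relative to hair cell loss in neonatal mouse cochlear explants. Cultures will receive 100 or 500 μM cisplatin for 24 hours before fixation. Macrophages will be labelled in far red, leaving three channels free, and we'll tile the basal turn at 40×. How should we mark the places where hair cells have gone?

Thanks for asking before you stain. Your map will infer absence in injured tissue, so it matters what counts as evidence that a cell is there. Injury can deplete an identifying protein while leaving the cell behind. Some blood analysers, for instance, undercount isolated neutrophils because handling makes them release the enzyme by which they are recognised.

The equivalent here would be the standard hair cell marker, MYO7A. A map of its absence would draw lesions over occupied ground, and you might conclude that macrophages ignore hair cell loss.

After 24 hours at 500 μM, MYO7A is barely detectable although nearly all hair cells remain, probably because cisplatin inhibits protein synthesis. It recovers almost fully after a day without drug. Use your free channels for phalloidin, a nuclear dye and MYO7A, with stacks extending through the supporting cell nuclei. Mark a hair cell as present wherever a bundle or cuticular plate overlies an intact nucleus, however dim its MYO7A. Mark empty positions as missing and fragmented nuclei as dying. Assign those nuclei in side views, because at the high dose supporting cells die beneath intact hair cells.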